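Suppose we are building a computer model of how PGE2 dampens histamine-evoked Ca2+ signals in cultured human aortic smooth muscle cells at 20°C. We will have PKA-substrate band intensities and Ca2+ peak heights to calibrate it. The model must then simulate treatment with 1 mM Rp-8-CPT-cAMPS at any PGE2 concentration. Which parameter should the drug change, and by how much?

Start from what produces each number. A band reflects phosphorylation of proteins the antibody detects. A Ca2+ peak depends on whichever substrates control Ca2+. Nothing requires these to be proportional, so band loss cannot be used to scale suppression.

Here they do diverge. The antagonist removes some PGE2-evoked phosphorylation and all 8-Br-cAMP-evoked phosphorylation, while both stimuli keep their maximal functional effect.

Function therefore needs its own equation. Taking a slope of one for illustration, suppression at concentration A is:

S = Smax × A / (A + r × IC50)

IC50 is the control midpoint, and r is the fold shift, which is one without the drug and about three with it. At A = 100 × IC50, the drug lowers S from 99% to 97% of Smax. At A = IC50, it lowers S from 50% to 25%. Saturating doses thus fix Smax but say almost nothing about r.

It follows that calibration requires complete curves in both conditions, giving r = 10^(control pIC50 − inhibited pIC50). Keep Smax unchanged, multiply IC50 by the fitted r, and model reduced phosphorylation as a separate output.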